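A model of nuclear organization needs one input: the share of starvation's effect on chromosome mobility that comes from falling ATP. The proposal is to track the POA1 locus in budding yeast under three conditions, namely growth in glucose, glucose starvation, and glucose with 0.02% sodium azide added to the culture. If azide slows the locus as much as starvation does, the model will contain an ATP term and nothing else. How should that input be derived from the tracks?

Begin with what the microscope records. For two-dimensional tracks, mean squared displacement at lag t is 4Kt^α, where α describes the type of motion and K is the effective diffusion coefficient. Fit all conditions consistently, with a common α if the tracks support it, so that the K values are comparable.

Handling can affect K, so divide by a control that shares the handling. Slowing is then S = 1 − K(treated)/K(control). The proposed input is R = S(azide)/S(starvation).

R would be ATP's share only if azide reproduced starvation's ATP loss and changed nothing else. Yet in glucose-grown budding yeast, direct addition slows POA1 about twice as much as the same dose after a sugar-free wash. The denominator stays fixed, so delivery alone moves R from about one half to about one, and changes which model you build.

The numerator must therefore come from one stated procedure. To match starvation's ATP drop of roughly 70%, use this one:

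1. Pellet log-phase cells and resuspend them in 1 mL of sugar-free medium.
2. Wash four more times, with two 2-minute spins at 6000 rpm and then two 1-minute spins.
3. Dilute into 2% glucose medium with 0.02% azide at about pH 5.8. Prepare a washed control without azide at the same density and pH.
4. After 30 minutes, image every 0.5 seconds for a minute, and calculate S and R.

This treatment also lowers internal pH by about one unit, and how much of the slowing that accounts for is unsettled. Even this R is therefore not a pure ATP share. Measure ATP with luciferase, internal pH with the calibrated sensor pHluorin, and cell volume before assigning causes.

Enter R as the fraction of starvation's slowing reproduced by azide after washing, state the procedure in full, and keep room in the model for effects other than ATP.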